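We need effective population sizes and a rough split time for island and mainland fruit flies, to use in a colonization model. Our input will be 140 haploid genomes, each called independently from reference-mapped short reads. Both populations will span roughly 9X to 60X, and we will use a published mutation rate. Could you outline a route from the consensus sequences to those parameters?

Most people would start with an alignment of sites called in all 140 genomes, which would discard most of the variation. Your parameters would inherit the loss. At neutral equilibrium Ne = π/(4μ), and a simple split time in generations is (Dxy − ancestral π)/(2μ), so the per-site distances have to be right first.

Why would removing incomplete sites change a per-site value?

Those sites are disproportionately variable, so differences disappear faster than sequence length does. That much is known. The reason they go uncalled is unsettled. Divergent reads may map badly, or the caller may favor the reference allele.

Instead, mask each genome on its own and score each pair as differences over mutually called sites, invariant sites included. Plot within-population and reference distances against depth, with and without the completeness requirement. Look for lost diversity and movement toward the reference, however reassuring the slope appears.

Low depth also shrinks distances, so select genomes beyond the point where the unfiltered curve flattens, replot, and weigh the remaining slope against the island–mainland contrast. Bias common to every genome could persist. Feed your model π and Dxy from that deep subset, with no completeness threshold.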